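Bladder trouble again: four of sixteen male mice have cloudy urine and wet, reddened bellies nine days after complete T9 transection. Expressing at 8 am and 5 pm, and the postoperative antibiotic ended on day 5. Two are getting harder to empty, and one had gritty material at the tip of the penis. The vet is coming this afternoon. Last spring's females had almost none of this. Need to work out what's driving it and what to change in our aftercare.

This is most likely urinary infection from retained urine, with struvite grit starting to block the urethra and overflow scalding the skin. Males have a longer, narrower urethra, and your 15 hour overnight gap gives bacteria time to grow. Seminal plugs or sphincter spasm could also explain the difficult emptying.

Ask the vet to see those two now. A tense bladder that won't empty is an emergency, and forcing it can rupture it.

- Collect urine before restarting antibiotics, for culture, pH and sediment. Bacteria, white cells and crystals in alkaline urine support infection with struvite. Waxy material suggests a plug, while resistance with clean urine suggests spasm.
- Soften material at the tip with warm saline and ease it away.
- Ask about analgesia and enrofloxacin, commonly 5 to 10 mg/kg daily, pending culture.
- Express all sixteen about every eight hours, feeling afterward for residual urine.
- Give unobstructed mice wet mash and 1 mL of warm subcutaneous saline once or twice daily.
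- Wash and dry bellies, apply barrier ointment, and use soft, dry bedding.

Agree on endpoints today, including unrelievable obstruction, lethargy with hypothermia, and your weight loss limit. Expect to keep expressing for the whole study. If males still block despite these changes, that is reasonable grounds for using females in future transections.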